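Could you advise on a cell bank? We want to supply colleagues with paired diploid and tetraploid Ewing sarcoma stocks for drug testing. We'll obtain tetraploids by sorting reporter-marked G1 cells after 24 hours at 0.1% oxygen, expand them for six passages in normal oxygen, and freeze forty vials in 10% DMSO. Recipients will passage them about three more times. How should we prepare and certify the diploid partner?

Your certificate has to describe cells many generations after a severe stress. An exposure can leave changes that persist when the original surroundings return, so apparent recovery is weak assurance. Retinal physiologists see this when they switch a background light off: responses in the renewed darkness can exceed the original ones, probably because the light has loosened the circuit's suppression.

Diploids from your hypoxic sort would be in a comparable position, though their change is delayed. They look normal at first, then can develop nuclei resembling the tetraploids' by passages six to ten, just when your colleagues would use them. The evidence is limited to one line, and failed cytokinesis is only a possible explanation, but you could be shipping a pair with little contrast left.

Since the sort won't reset exposed cells, make the diploid partner from a never-hypoxic culture, whose nuclei stay unchanged, and match its sorting and passage number. Bank unexposed tetraploids too, so that users can separate ploidy from exposure. Record nuclear area and DNA content for every fraction after sorting, every few passages and at freezing. Put oxygen history and passage on each vial, and ask recipients to repeat both measurements at the passage they test.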